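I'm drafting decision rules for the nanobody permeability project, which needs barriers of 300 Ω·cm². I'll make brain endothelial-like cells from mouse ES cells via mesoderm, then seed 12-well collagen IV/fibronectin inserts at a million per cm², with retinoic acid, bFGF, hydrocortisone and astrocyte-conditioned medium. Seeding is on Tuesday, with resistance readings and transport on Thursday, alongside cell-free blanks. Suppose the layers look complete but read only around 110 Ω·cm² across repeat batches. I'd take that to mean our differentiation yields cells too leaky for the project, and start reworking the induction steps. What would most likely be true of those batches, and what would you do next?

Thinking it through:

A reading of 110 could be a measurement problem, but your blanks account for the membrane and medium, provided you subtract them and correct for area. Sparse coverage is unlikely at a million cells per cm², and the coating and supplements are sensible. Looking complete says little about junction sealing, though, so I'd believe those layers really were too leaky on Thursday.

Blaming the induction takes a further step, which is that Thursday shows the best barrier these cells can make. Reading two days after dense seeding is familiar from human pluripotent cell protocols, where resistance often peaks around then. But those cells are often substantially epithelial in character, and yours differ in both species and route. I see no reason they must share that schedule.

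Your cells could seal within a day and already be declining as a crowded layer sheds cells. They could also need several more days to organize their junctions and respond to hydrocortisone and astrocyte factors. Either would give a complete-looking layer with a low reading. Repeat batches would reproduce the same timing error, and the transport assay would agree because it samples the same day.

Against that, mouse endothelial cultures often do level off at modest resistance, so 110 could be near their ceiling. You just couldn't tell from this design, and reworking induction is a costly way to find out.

Which side of the peak is Thursday likely to be on? The design can't tell me, and here I have to rely on what has been found experimentally in these cultures. Brain endothelial-like cells from mouse ES cells tighten slowly, reading low on days 2 and 3 and reaching roughly 350 Ω·cm² or more after about a week. That knowledge rests on little variety in cell lines, so your own curve should set the date.

Those batches would most likely be immature. Your rule would discard usable cells and send you off changing an induction that worked, only to fail each new version on its own Thursday.

I'd keep the induction and the collagen IV/fibronectin inserts, feed daily with retinoic acid maintained, and follow resistance. Pencil in transport for the following Tuesday or Wednesday, and run it on the plateau, around days 5 to 10, with inserts at 300 or above. Reconsider the differentiation only if resistance levels off below that.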